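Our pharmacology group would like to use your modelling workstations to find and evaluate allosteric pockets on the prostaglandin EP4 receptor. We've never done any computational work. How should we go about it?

Start with a small pilot alongside one of our modellers, using existing EP4 structures and web tools before any simulations. Send us a paragraph on whether you want positive or negative modulators, which assays you run and any compounds you have, and nominate one person to learn the work. We can then sort out accounts and machine time.

Allow roughly four to six weeks for the first pass:

- Choose inactive and active structures through GPCRdb, as both are available and their pockets will differ.
- Remove antibodies, G proteins, lipids and ligands, repair missing side chains and reverse engineered mutations.
- Run FTMap and FTSite for binding hot spots and fpocket for cavity shape. Check that they recover the orthosteric site, and include a receptor with a known allosteric site as a control.
- Keep interior pockets that FTMap or FTSite ranks in the top three for any structure, counting adjacent hot spots together. FTMap's usual druggability cutoff of 16 probe clusters comes from soluble proteins and can reject real GPCR allosteric sites.
- Shortlist two or three pockets by recurrence, enclosure and differences from EP1, EP2 and EP3. Treat lipid-facing scores cautiously, because none of these tools models the membrane.

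If nothing convincing appears, membrane simulations can reveal transient pockets. Three 500 ns runs are a reasonable start, needing a few weeks of GPU time and hands-on help.

Modelling can't establish that a pocket is allosteric, so budget for testing a few dozen docked compounds against PGE2 concentration-response curves, then confirming hits with pocket mutants and surface expression controls.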